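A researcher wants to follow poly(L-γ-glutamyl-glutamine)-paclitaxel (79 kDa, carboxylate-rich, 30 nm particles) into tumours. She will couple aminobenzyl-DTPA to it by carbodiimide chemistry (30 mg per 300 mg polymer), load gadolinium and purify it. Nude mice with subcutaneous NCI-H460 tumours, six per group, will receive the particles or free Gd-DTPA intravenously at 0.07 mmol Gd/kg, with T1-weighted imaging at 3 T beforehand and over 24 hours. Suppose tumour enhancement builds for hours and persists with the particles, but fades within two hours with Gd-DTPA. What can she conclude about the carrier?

I start from what chelate labelling assumes: that the tag barely changes its host and that the metal stays attached. That works well for a robust macromolecule, but this carrier assembles through a balance of hydrophobic paclitaxel and charged backbone, so I wonder whether the label could alter its uptake and distribution. Roughly, 30 mg of chelator is 60 μmol, against about 4 μmol of polymer. That gives at most about 16 labels per chain, among a few hundred carboxylates. She is adding a modest amount of anionic, hydrophilic material to an already anionic, hydrophilic surface. To overturn the reading, this would have to turn a rapidly cleared carrier into a retained one, which seems unlikely. Comparing size and zeta potential before and after labelling would reveal any substantial change.

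I also notice that those carboxylates can bind gadolinium loosely, and metal released in the body could give a misleading signal. However, DTPA binds it far more strongly, and a competing chelator during purification readily removes the loose fraction. Released gadolinium would also go mainly to liver, spleen and bone, so it is a poor explanation for enhancement building in the tumour.

Could I simply be seeing particles in tumour blood vessels? They will contribute, especially early, but the blood concentration falls after injection. A signal that rises for hours points to material leaving the vessels and collecting in tissue.

I think she can conclude that the labelled carrier accumulates in these tumours and stays much longer than free Gd-DTPA, consistent with prolonged circulation and enhanced permeability and retention. It is a reasonable guide to the parent carrier's behaviour. Because the polymer probably has higher relaxivity, the brightness ratio is not a concentration ratio, and the images do not themselves show cell entry or paclitaxel release.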